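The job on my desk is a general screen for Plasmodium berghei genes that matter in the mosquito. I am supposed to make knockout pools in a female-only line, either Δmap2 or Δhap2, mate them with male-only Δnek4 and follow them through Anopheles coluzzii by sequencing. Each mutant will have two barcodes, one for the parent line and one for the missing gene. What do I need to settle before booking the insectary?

The usual course is to accept whichever parent looks healthy in mouse blood, but that test passes Δmap2. Crossed to Δnek4 in this mosquito, its barcode slips below the expected half of all reads and becomes erratic in oocysts and sporozoites, despite being steady in blood.

So I will use Δhap2, accepting that the screen overlooks genes rescued by the male's good copy. My first booking will be a small replicated pilot. I need blood from days 5–8 after transfection, midguts from day 12 after feeding and glands from day 21. For each, I will divide parent barcode reads by total barcode reads. I will count oocysts too, since losing both barcodes together wouldn't move that ratio.

Our technician asks, "Can we count on Δhap2 behaving in our hands?"

Not for certain. It gives a working screen in this cross, but our setup is new. Scarce oocysts will mean improving the infection and repeating the PCR. Plenty of oocysts with a poor ratio will mean changing donor. With plenty and a ratio near half, I will book the full run.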